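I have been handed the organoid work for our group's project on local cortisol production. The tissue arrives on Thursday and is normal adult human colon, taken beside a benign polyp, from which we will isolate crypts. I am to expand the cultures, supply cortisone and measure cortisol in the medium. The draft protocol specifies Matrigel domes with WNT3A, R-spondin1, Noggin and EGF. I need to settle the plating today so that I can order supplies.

Is there any reason to avoid domes? There would be with primary adult adrenocortical cells, which tend to grow adherently in Matrigel and are mostly lost at passaging. Those cells divide little and need to self-assemble, so they belong in suspension. My cells, though, come from colonic crypts. These contain stem cells that can each build an organoid and that thrive in matrix, and measuring cortisol changes none of that. I will embed the crypts as drafted, let the domes set at 37°C, add complete colon medium and passage normally.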